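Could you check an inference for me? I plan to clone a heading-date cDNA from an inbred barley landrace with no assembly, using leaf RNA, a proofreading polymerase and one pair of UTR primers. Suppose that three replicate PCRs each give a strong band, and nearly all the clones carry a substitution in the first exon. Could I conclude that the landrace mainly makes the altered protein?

Your replicates would all rely on the same act of recognition to sample the RNA. If a method favours certain sequences, it favours them every time, and whatever it misses swells the apparent share of the rest. An early microRNA counting panel, for reasons still unknown, can miss the most abundant microRNA in induced neurons, so that a lesser one ranks first.

Your primer pair stands where that panel does. The substituted form could be a minor transcript that amplifies well, and you might blame the heading date on it while an unaltered form predominates.

So no, not yet. Inbred plants can carry duplicated first exons whose different 5′ UTRs make the majority clone depend on the forward primer. Start with two that don't overlap, one beside the start codon and one farther upstream, in separate reactions with your reverse primer. Do this for any comparison lines too, sequencing about twelve clones per reaction. Trace conflicting sequences to their copies by sequencing the genomic locus and upstream region. To say which transcript predominates, use 5′ RACE from a shared exon, which needs no gene-specific forward primer.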